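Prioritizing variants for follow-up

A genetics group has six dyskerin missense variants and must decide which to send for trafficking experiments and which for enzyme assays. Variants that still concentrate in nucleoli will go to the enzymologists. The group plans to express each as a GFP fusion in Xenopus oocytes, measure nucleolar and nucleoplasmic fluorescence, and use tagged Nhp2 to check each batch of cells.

Sort the variants in embryos, after confirming that wild-type dyskerin (Dkc1) is enriched there in your hands. In oocytes even the wild-type fusion fails to accumulate detectably, so all six variants could be sent for trafficking work regardless of their real defects. Nhp2 would give no warning, because it and Gar1 readily join established nucleoli. Dkc1, like Nop10, probably finds its places taken by slowly exchanging copies, whereas dividing cells keep making new complexes. This mechanism is unproven, but the wild-type pilot checks the assay directly.

Deliver 100–500 pg of mRNA at the one- or two-cell stage, reducing the dose as far as a clear signal allows, and include a fibrillarin control. Image intact nuclei after gastrulation and calculate

E = (nucleolar intensity − background)/(nucleoplasmic intensity − background).

Wild-type E must clearly exceed one before any variant is classified. At similar expression levels, variants matching wild type go for enzyme assays. Intact variants with reproducibly lower E merit trafficking and partner-binding tests, since poor assembly can also reduce enrichment.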